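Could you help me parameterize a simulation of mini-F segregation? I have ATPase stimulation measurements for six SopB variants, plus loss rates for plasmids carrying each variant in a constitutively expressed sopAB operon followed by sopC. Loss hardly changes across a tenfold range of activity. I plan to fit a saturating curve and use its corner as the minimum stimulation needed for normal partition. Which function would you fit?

Hold off on fitting, because your plateau may reflect the construct. Partition genes expressed next to their centromere can give near-normal retention despite serious impairment, and constitutive expression does not remove that effect. Your model could wrongly treat stimulation as unimportant across that range.

Collect a second dataset first.

1. Transfer each operon to a compatible low-copy vector, leaving sopC on a test plasmid without partition genes or killing functions.
2. Establish expression at which wild type stabilizes that plasmid completely. Use empty vector to find maximum loss.
3. Maintain selection only for the expression vector, and convert carrier fractions F over n generations into L = 1 − (Fₙ/F₀)^(1/n).
4. Check that abundance, copy number, DNA binding, partner binding and self-association are comparable.
5. Plot mutant-to-wild-type loss ratios against fold reduction in activity for both designs.

Variants on your plateau may now differ from wild type by a hundredfold or more. Use that ordering to constrain the model, but do not enter these rates as natural ones. Drop the minimum-stimulation claim, since neither design fixes it and deficits in cells may differ from those in vitro.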